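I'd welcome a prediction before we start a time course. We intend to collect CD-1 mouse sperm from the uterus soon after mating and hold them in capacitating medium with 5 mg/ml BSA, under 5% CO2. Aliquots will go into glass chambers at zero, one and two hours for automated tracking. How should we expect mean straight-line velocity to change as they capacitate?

Two things can vary along your time axis: how the cells swim, and how many are at liberty to swim. When a tracker pools moving cells with ones that wriggle in place, a change in their proportions looks like a change in speed.

Your first point will be far below the free-swimming value. Later points will probably be depressed less, so the curve may rise even if no free cell gets faster. I can't promise its shape, because hyperactivation changes the paths too, but you could easily mistake release for acceleration.

The reason is that ejaculated mouse sperm fasten to glass by their heads, and BSA doesn't stop them as it does epididymal sperm. Accessory gland products probably alter the sperm surface. Expect about three quarters to be affected at first, and around two fifths after two hours.

Dip warm slides and coverslips in molten 0.5–1% agarose, drain and dry them, then rehydrate the chambers at 37°C. Prove the coating on a time-zero ejaculate, with uncoated glass beside it. It should bring attachment to about 10% or below while sparing the flagellar beat. At every time point, plot the attached fraction separately from the velocity of free sperm.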